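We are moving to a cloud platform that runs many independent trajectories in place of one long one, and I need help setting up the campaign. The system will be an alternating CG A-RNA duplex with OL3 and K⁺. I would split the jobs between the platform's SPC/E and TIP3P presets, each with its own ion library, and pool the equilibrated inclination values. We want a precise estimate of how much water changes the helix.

Divide the jobs four ways. More trajectories shrink the error bars, but the presets still change water and potassium together, and the potassium parameters supply much of this duplex's inclination gap.

Keep both presets, then clone each and give it the other's ion library. Use one box size and one ion count throughout, and pool each combination separately. Calculate SPC/E water minus TIP3P water under the first library, and again under the second. Report their mean as the average water effect, and assign the remainder of the preset-to-preset gap to the ions.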